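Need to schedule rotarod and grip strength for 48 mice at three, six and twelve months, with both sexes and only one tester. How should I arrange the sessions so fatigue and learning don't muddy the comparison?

I'd split the mice into four fixed batches of 12, balanced for genotype, and test each on the same schedule at every age. Use two batches per sex, alternating male and female batches, and stagger them by birth date if you can. Two batches a week gets each time point done in a fortnight.

On Monday, do grip strength first, with five pulls about a minute apart, and record body weight. On Tuesday, habituate them to the rod at 4 rpm for a couple of minutes. From Wednesday to Friday, run three trials daily, accelerating from 4 to 40 rpm over 300 seconds, with at least 15 minutes between trials. Allow 30 to 60 minutes of room acclimation, keep each batch's time slot constant, clean between runs and stay blind to genotype.

Repeat the full habituation at every age, since mice retain some of the skill. Use Friday's mean for performance and the three-day curve for learning. Controls get the same practice, so the genotype comparison is fair, but separating ageing from experience would need a naive cohort at each age.

Decide beforehand how to score passive rotations (I'd count the first full one as a fall). Analyse with a mixed model including genotype, age, sex and weight, with mouse as a random effect, because heavier mice fall sooner.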